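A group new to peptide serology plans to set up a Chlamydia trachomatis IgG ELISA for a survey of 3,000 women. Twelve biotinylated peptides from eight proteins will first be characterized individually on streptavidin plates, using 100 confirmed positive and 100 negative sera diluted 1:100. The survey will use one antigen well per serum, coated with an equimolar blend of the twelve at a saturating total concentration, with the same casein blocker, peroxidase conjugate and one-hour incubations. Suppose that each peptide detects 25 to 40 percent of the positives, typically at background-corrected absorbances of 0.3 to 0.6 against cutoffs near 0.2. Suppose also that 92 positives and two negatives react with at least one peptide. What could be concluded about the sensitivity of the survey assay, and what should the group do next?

The tempting conclusion is 92 percent sensitivity and 98 percent specificity. Those figures, however, describe twelve separate wells, each fully coated with one peptide. The blocker, conjugate and timing are unchanged and cannot explain a difference, but the coating can. In a saturating blend, the peptides compete for a fixed number of streptavidin sites, leaving each about one twelfth of its former density. Adding more blend cannot restore it.

Signals from different peptides might add up enough to compensate. Yet the average positive serum recognizes only 12 × 0.25 = 3 to 12 × 0.40 = 4.8 peptides. If signal follows density, each contributes 0.3/12 = 0.025 to 0.6/12 = 0.05, giving totals from 3 × 0.025 = 0.075 to 4.8 × 0.05 = 0.24. Many positives would then fall below a cutoff near 0.2.

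The loss could be smaller. If peptide remains in excess over antibody, a sparser coat may capture nearly as much, and reactions individually below cutoff may also contribute. Conversely, wider spacing could weaken bivalent binding and increase losses during washing. Nothing stated establishes which effect dominates. Nor can the cutoff be assumed to fall in proportion, because nonspecific binding to streptavidin and blocker is not diluted.

The survey assay's sensitivity is therefore unknown, with a substantial risk that it lies well below 92 percent. A loss seems more likely than not, although labs have had mixed results with small blends, and its size cannot be predicted confidently.

Before using any survey samples, the group should test the exact blended well on the same 100 positive and 100 negative sera, set its own cutoff from the negatives, and compare calls with the individual results, particularly for sera recognizing only one or two peptides. The survey should proceed only if that measured performance is adequate. Otherwise, the coating needs reworking, for example with fewer, complementary peptides on a higher-capacity surface.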